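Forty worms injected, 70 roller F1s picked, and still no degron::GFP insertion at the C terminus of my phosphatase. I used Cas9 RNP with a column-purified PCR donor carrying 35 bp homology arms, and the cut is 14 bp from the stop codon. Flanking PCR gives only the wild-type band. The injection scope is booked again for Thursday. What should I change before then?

I'd first check that the guide cuts and that your donor can't be recut. If the donor preserves the protospacer and PAM, add a silent PAM change or three or four silent changes near the PAM. A 14 bp distance is workable but costs efficiency, so also recode the stretch between cut and insertion, with the homology arm starting beyond it. Otherwise, repair can finish without copying the tag. These changes only need new primers, so order them today, along with a closer guide if one exists.

To test cutting before Thursday, Sanger sequence the flanking PCR from 10 to 20 rollers or their broods, since small indels look wild type on a gel. Mixed traces starting at the cut point to a repair problem, while uniformly clean traces mean I'd replace the guide. Rescreen the same lysates with one GFP primer and one outside primer. The short wild-type product easily outcompetes the insertion band in heterozygotes, so you may already have your edit.

For the injection, melt the donor at 95°C and cool it just before adding it, which can improve insertion considerably. Use about 25 ng/µl donor, 250 ng/µl Cas9, 100 ng/µl tracrRNA and 56 ng/µl crRNA, assembling the RNP for 15 minutes at 37°C before adding DNA. Spin the mix hard to spare your needles.

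Change which F1s you pick, too. If your rollers come from a rol-6 plasmid, use them to identify the best two or three broods, then screen about 24 animals from each, including nonrollers, which often carry the insertion. With dpy-10 co-CRISPR, likewise concentrate on the richest broods. Let each F1 lay before lysis, and don't rely on seeing GFP, which may be faint.

If a guide that cuts still gives nothing, extend the arms to about 120 bp, or insert the degron alone with a single-stranded oligo. Short inserts go in much more readily, and the minimal degron with short arms just fits a long oligo.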